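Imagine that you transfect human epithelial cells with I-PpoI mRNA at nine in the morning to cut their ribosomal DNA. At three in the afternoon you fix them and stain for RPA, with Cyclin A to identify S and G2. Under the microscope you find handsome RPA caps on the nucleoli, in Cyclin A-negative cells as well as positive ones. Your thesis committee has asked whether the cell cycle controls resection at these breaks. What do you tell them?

Tell them you need to see what was happening at eleven. Two hours in, you would expect strong nucleolar RPA almost solely in S/G2. G1 starts joining at about one o'clock, and by three the contrast may be gone. One untested idea is that the enzyme keeps reopening repaired sites until even G1 cells resect them.

So repeat the experiment, fixing at zero, one, two, four and six hours. Use γH2AX to show that both populations are cut equally early on. Look inside the nucleoli as well as around them, because foci can come before caps. Let an inactive nuclease define background, then ask what proportion of damaged cells in each population exceeds it. Make sure that signal needs CtIP or MRE11 and carries RPA2 Ser4/Ser8 phosphorylation.

Now draw your two curves. If they split and then rejoin, you have two findings: prompt resection depends on stage, and G1 resects after extended exposure. The window varies between lines, so anchor your comparison at the first time with damage in both populations and clear S/G2 RPA.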